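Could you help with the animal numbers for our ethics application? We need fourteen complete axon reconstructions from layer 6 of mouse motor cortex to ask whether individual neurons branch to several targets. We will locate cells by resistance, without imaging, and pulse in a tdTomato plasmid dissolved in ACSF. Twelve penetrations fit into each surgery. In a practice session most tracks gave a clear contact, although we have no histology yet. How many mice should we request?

Replace the ACSF before budgeting, because it can label nothing despite clear contacts. Dissolve the plasmid in 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Halt at an 8–10% resistance increase, and test quiet cells by evoking spikes. Assuming roughly one labelled neuron per six penetrations, with 70% usable, you need 14 ÷ (12 × 1/6 × 0.7) = 10 mice. This guidance rests on thin evidence, so add two or three pilots and recalculate from their histology.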